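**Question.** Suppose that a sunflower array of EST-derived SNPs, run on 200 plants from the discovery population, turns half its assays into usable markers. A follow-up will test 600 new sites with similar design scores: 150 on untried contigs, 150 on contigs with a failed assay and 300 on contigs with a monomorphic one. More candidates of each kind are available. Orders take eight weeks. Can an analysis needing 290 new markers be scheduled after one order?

**Model answer.** Applying one rate assumes that a candidate's history is irrelevant. Yet predictions with common support tend to be wrong together, while isolated technical faults need not recur.

Monomorphism probably exposes misleading reads shared along a contig, whereas failure probably concerns one oligo site. The simple forecast of 300 may therefore be optimistic.

Sparse evidence from fish shows strong carry-over of monomorphism and almost none of failure. Failed contigs match untried ones, and monomorphic contigs yield two-thirds as much. If sunflower agrees, expect 75 + 75 + 100 = 250 markers, which falls short.

Reassign the 300 monomorphic slots to untried or failed contigs, avoiding old oligo sites. That restores a forecast of 300, a narrow margin, so pilot each category before fixing the date.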